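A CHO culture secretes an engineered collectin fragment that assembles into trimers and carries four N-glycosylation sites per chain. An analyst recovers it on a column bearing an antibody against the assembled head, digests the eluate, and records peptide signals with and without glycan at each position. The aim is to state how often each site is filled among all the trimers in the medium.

These signals arise after two events. Cells first release trimers with differing sets of glycans, and the column then retains those it recognizes. Only retained molecules contribute to the measured occupancy, G/(G + N), where G and N are the glycosylated and unglycosylated signals.

Let the column retain a fraction f of trimers, with occupancy B, leaving the rest with occupancy U. Overall occupancy is T = fB + (1 − f)U, so the error is:

B − T = (1 − f)(B − U).

Neither distance from the epitope nor replicate number appears. If a vacancy anywhere accompanies poor recognition, perhaps through misfolding, B exceeds T. The excess can reach 20 percentage points or more, although evidence on its generality is thin.

Removing the error requires capture that is indifferent to folding and glycans. Therefore, tag the fragment, capture it through the tag, isolate trimers by size exclusion, and confirm their size on a native gel. Report this material's occupancy as the estimate of T. To test for bias, antibody-purify part of each harvest from at least two productions, analyze it identically, and compare each site's gap with the variation between productions.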